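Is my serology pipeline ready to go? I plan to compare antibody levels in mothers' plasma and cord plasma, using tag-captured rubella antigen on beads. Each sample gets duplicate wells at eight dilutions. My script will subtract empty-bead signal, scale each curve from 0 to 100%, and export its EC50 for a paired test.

Look at the scaling step. Whenever you divide data by their own maximum, large and small responses come out the same size. That is harmless only if size told you nothing.

With plasma on antigen beads, it can tell you a lot. Plateaus can differ by orders of magnitude, though no one knows why. A cord sample with a much lower curve than the mother's could get the same EC50, and you would call their levels equal.

So change the script first. Removing the scaling alone won't help, because an individually fitted EC50 still discards height. Overlay the unscaled curves, and if their tops differ widely, run your paired test on the background-subtracted area, using the same log-dilution range throughout. Area, and even one near-plateau reading, can track an independent quantitative assay much better than EC50. That rests on one platform, so check a subset against such an assay yourself.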